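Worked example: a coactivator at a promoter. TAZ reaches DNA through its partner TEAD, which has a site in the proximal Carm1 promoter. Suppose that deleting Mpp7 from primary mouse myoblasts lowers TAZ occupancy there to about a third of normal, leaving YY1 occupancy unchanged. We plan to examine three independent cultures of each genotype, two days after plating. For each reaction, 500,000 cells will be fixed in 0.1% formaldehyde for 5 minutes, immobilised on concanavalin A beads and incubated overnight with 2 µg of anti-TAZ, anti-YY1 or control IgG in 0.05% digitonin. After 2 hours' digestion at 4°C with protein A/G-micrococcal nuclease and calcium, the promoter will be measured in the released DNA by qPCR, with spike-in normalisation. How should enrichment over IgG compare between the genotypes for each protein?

Let's start with what puts promoter DNA in the tube. The antibody binds its target, protein A/G brings the nuclease to it, and calcium triggers cutting nearby. TAZ needn't touch DNA itself, because a nuclease tethered to TAZ on TEAD can still reach it. We might worry that this indirect attachment will be lost overnight, but light fixation helps preserve it, and digitonin is gentle. Loss would have to be nearly complete, or differ between genotypes, to erase a threefold contrast, and we have no particular reason to expect either.

Next we should ask whether the nuclease could release this promoter regardless of what is bound. Open chromatin does attract some stray cutting. However, we wash away unbound enzyme before adding calcium and digest in the cold, and the IgG reaction reports that background in each genotype. To hide the difference, nonspecific release would have to dominate the TAZ signal, which is unlikely with a working antibody and 500,000 cells. A primer pair at an unbound region would confirm this cheaply.

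What background will do is compress the ratio. As a rough illustration, suppose control cells give tenfold enrichment, made of one part background and nine parts specific signal. Cutting the specific signal to a third leaves one plus three, or fourfold enrichment. That is 40% of control, a shift of about 1.3 qPCR cycles, which we can readily measure. The spike-in corrects for differences in DNA recovery along the way.

So we expect TAZ enrichment over IgG to be clearly lower in Mpp7-deleted myoblasts, at about a third of control or somewhat more, while probably remaining above IgG. YY1 should be enriched to a similar degree in both genotypes. We should compare each protein with itself across genotypes, since the antibodies differ in efficiency.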